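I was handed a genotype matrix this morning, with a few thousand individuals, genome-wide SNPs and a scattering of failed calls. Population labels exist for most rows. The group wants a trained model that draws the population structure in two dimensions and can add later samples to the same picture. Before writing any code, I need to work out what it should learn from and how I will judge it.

A contrastive encoder fits, so I need two views of each individual. My instinct is to mask markers, but on its own that can mean about four times the held-out error of allele flipping, and a higher masking rate won't close the gap. Perhaps exact visible calls make individuals too easy to recognize, whereas unflagged changes force tolerance of the differences between relatives. That is only a hypothesis, but I'll build around flipping.

1. I'll set aside test individuals first.
2. For every view in every batch, I'll draw a flip rate and a separate mask rate, each uniform from 0 to 0.99. I won't lower these for realism.
3. I'll flip markers at the first rate, sending 0 or 2 to 1, and sending 1 to either extreme equally often. Then I'll mask at the second rate and one-hot encode four states, counting missing.
4. Two convolutional and three dense layers will produce three coordinates, normalized to unit length.
5. Other individuals will be negatives. For anchor a, positive p and each negative n, I'll subtract (a+p+2n)/4 from all three and divide them by the largest resulting length. I'll minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over negatives.
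6. I'll display the sphere with an equal-area projection, passing new samples through uncorrupted.

The evidence for flipping's advantage is slim, and subtle structure, sparse panels or larger embeddings could change it. I'll therefore cross flip and mask maxima of 0, 0.5 and 0.99 over several seeds, labeling test individuals by their three nearest training neighbors. A difference of a point or so settles nothing. I'll also remove shared sets of 20% of markers from groups of test samples and make sure they don't gather by what they lack.

If the group later wants individual marker effects, flipping may be inappropriate. For fine local classification of complete genotypes, t-SNE may serve them better.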